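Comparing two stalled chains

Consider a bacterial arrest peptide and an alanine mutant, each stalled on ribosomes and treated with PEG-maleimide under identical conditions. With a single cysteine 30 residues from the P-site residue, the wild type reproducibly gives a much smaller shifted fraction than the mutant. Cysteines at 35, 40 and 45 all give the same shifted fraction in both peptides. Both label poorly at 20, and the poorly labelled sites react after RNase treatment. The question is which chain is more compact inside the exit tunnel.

Compare the two labelled fractions at position 30 directly. For each lane, subtract background and calculate f = shifted/(shifted + unshifted). The wild type has the lower value, so its cysteine is better protected and it is the more compact chain. A compact chain fits more residues into the tunnel, keeping covered a site that a stretched chain carries towards the exit.

This reading can fail when constructs differ in how well their fully exposed cysteines react. Labelling outside the ribosome levels off well short of completion, and an extended chain may level off lower than a compact one, which makes it look more buried. Each profile must then be judged against its own plateau.

Here, however, positions 35, 40 and 45 show that the two peptides share a plateau. Dividing both values by the same number would leave their order unchanged, so the raw comparison stands. The response to RNase also supports protection by the ribosome.

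Report that the mutation reduces compaction. Whether the wild type forms a local helix or is diffusely compacted remains beyond this assay.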